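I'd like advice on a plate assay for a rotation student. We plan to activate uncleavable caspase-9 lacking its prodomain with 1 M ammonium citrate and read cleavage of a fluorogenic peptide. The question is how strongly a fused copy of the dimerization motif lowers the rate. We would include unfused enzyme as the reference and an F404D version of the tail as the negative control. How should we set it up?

Set it up with the constructs you have named. For prodomain-less caspase-9 activated by 1 M ammonium citrate, the F404D fusion has about the same activity as unfused enzyme, which is what a negative control needs.

The word "uncleavable" might give a reader pause. When uncleavable caspase-9 is full length and activated on Apaf-1 apoptosomes, an F404D tail abolishes its activity, despite that mutation's ability to break the native dimer interface. There you would use a tail with the native residues in scrambled order and the linker unchanged, since it preserves activity. Being uncleavable is not enough to cause the failure, however, and your truncated enzyme in citrate is spared.

Have the student dilute all three proteins to one concentration and incubate them for the same time in the same citrate buffer. Add substrate and read initial rates on a single plate. Divide each fusion's rate by the unfused rate, expecting a ratio near one for the control. Report the native tail's inhibition on that scale, and keep the F404D tail.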